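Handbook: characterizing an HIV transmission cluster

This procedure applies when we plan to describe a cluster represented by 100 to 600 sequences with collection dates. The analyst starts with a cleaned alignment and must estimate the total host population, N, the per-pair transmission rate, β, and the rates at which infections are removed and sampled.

1. Run BEAST2's birth-death SIR model for removal and sampling only. Under v2.1.3 defaults, idealized simulations yield about fivefold excess in N and typically a tenth of the true β, despite convergence.
2. Analyze several simulated alignments with preset N and β to measure our own error, since labs see different results.
3. Build a rooted, time-scaled maximum-likelihood tree as the comparison target.
4. Run approximate Bayesian computation, scoring ten simulated, size-matched trees per step against it with a tree-shape kernel, because this recovers simulated N and β better.
5. Record those two estimates with their intervals.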